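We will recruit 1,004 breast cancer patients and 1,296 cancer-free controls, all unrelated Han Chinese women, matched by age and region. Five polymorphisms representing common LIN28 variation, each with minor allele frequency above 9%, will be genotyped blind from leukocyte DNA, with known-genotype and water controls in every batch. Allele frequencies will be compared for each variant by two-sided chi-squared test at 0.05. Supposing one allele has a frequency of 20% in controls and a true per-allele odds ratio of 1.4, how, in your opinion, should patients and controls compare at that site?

An allelic test counts two chromosomes per woman, so this study compares 2,008 patient alleles with 2,592 control alleles, treating them as independent, as is reasonable for unrelated women under Hardy-Weinberg proportions. The odds ratio multiplies the odds of a chromosome carrying the allele. A control frequency of 20% corresponds to odds of 0.25, and multiplying by 1.4 gives 0.35, or a patient frequency of 25.9%.

The expected counts are therefore about 521 copies among patients and 518 in the larger control group. The standard error of the frequency difference is roughly 1.25 percentage points, against an expected gap of 5.9 points. This gives a chi-squared value of about 23 on one degree of freedom and a P value of roughly 2 × 10⁻⁶.

Testing five variants does raise the question of chance findings. If all five were independent and had no effect, the probability of at least one passing 0.05 would be about 23%. For that to change the verdict at this site, however, its signal would have to lie near the threshold. A Bonferroni correction lowers the threshold only to 0.01, equivalent to a chi-squared value of 6.63, which is far below the expected result. Power is roughly 99.7% at 0.05 and still about 98% at 0.01, so multiple testing does not alter the prediction. Matching by age and region, blind genotyping and controls in every batch also support a fair comparison.

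In my opinion, patients should show a clear excess of the allele, **about 26% against 20% in controls**. The estimated odds ratio should be near 1.4, with a 95% confidence interval of roughly 1.22 to 1.61. The exact figures will vary with sampling, but the difference is very likely to be significant, with or without correction for five tests.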